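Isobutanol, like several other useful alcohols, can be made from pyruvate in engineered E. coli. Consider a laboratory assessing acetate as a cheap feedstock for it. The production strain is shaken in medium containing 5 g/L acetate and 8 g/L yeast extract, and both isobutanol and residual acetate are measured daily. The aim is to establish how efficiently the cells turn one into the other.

Run acetate-free flasks too, because yeast extract can supply nearly all the product. Net yield is (product with acetate − product without) / acetate consumed. Subtraction only exposes poor conversion, however, and improving it requires a different medium. Replace the extract with buffered mineral medium containing trace metals, vitamins and one starting dose of about 0.9 g/L aspartate. Prefer a host lacking ldhA and adhE, even with good aeration. This recipe comes from limited evidence on acetoin and butanediol, so repeat the paired flasks to confirm that it suits isobutanol.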